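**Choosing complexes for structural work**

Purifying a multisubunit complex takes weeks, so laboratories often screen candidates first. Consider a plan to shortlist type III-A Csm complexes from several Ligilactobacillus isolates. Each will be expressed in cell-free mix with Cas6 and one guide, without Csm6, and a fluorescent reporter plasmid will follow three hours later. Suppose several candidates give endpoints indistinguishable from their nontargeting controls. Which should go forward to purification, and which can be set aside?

Reporter repression depends on the order of addition as well as on the activity of the effector. A head start can deepen repression by type I-E Cascade, but can erase repression by Csm in the absence of Csm6. A shortlist based on delayed reporter addition may therefore omit active complexes. The loss occurs with two related L. salivarius complexes after three hours at 29°C. Its cause is unknown, and the evidence is limited to one working guide in one extract, so other candidates and extracts need checking.

First, prepare guides against several positions for each candidate. Include early transcript sites without an anti-tag, a target flank that pairs with the repeat-derived tag of the crRNA. These can work where late or anti-tag sites fail. Prepare a nontargeting guide for normalization and a template-strand guide to check RNA specificity.

Second, and most importantly, add all plasmids at the same time. Use 1 nM plasmid encoding T7-driven Csm, Cas6 and a single-spacer array, 0.5 nM P70a-deGFP, 0.2 nM P70a-T7rnap and 0.5 mM IPTG. Load two 5 µL wells from each 12 µL reaction and record fluorescence for 16 hours at 29°C.

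Third, subtract the mix-only blank from all endpoints and divide each targeting value by its nontargeting value. Ratios well below one indicate repression. Attribute this to cleavage only after running Csm-free and catalytically dead controls.

Fourth, retest each apparent negative with its best guide and a nontargeting guide under both schedules, in triplicate with a single lot of mix. Examine raw fluorescence, since a ratio can conceal a failed control. If preincubation collapses the nontargeting signal, first try a shorter wait or fresh mix.

Finally, advance the candidates that give strong, controlled repression under either schedule. List the others as unresolved, and call them inactive only after further guides and direct RNA cleavage measurements also fail.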